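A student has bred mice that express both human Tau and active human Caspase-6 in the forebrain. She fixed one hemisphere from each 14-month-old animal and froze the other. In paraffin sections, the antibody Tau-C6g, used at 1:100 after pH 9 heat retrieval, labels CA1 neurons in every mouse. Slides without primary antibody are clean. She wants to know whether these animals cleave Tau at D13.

**1. Do the slides establish cleavage?**

No. Under these conditions Tau-C6g also stains wild-type brain, although mouse Tau lacks its epitope. An unidentified target could explain her entire signal. Omitting the primary antibody cannot reveal what that antibody binds.

**2. What should she do instead?**

She should run a denaturing western blot on the frozen hemispheres. For a standard, she digests about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Beside it go undigested Tau, digested brain-derived human Tau, and about 20 µg of lysate from each experimental, Tau-only and wild-type mouse. A Tau-sized Tau-C6g band counts if it is absent from wild-type brain and undigested Tau. Crediting Caspase-6 also requires an increase over Tau-only mice.

**3. Would empty sample lanes rule cleavage out?**

No. The antibody can detect cleaved recombinant Tau yet miss cleaved Tau from brain, and its ability to detect cleavage in vivo is unproven. Empty lanes are inconclusive, especially if her digested brain control is empty too.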